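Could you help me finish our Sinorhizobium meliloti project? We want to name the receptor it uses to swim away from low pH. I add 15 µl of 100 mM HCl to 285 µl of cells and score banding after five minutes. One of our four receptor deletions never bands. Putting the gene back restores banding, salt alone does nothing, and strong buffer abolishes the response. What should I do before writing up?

First check whether that mutant flees a local gradient. Your addition mixes to 5 mM and may acidify everything, so a missing band could reflect behavior in acidic medium. None of your controls distinguishes this from failed navigation.

Deliver 25–100 mM HCl through a microinjection needle at about 0.4 pl/min, keeping bulk pH constant. Film from five seconds before insertion to 30 seconds afterward, comparing swimmer loss near the tip with wild type and a motile, nonchemotactic control. Include combined deletions to uncover redundant receptors, and base your assignment on these movies.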